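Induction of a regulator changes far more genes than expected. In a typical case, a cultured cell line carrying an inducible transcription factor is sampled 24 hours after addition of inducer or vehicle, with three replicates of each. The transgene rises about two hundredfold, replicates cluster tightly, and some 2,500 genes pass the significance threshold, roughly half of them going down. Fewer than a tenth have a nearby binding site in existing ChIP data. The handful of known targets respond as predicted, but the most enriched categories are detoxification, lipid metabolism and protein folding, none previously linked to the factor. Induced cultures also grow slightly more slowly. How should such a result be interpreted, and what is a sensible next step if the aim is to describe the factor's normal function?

Most of the 2,500 changes are probably indirect effects or consequences of overexpression. A two hundredfold increase can drive binding at weak sites, sequester cofactors and strain protein folding, while 24 hours allows secondary responses and slower growth to reshape expression. The inducer may also contribute, particularly to the detoxification and lipid signatures, and a vehicle control cannot reveal that. The known targets show that the factor is active, but the new categories should not yet be assigned to its normal function.

The best next step is a gentler, shorter induction with an inducer control.

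1. Titrate the inducer until the protein is within a few times its physiological level, checking known targets by qPCR.
2. Treat parental or empty-vector cells identically. Testing a few detoxification and chaperone genes at the original dose will quickly show whether the inducer alone explains them.
3. Sequence at about 0, 2, 4 and 8 hours in triplicate, with matched controls. Prioritise genes that respond early, at low dose and by a worthwhile margin, since tight replicates make tiny changes significant.
4. Check binding by CUT&RUN or ChIP in these cells, as existing data may miss cell-specific sites.

Then knock down or rapidly degrade the endogenous factor in cells that normally express it. Bound genes that respond oppositely to gain and loss provide the strongest evidence of normal function.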